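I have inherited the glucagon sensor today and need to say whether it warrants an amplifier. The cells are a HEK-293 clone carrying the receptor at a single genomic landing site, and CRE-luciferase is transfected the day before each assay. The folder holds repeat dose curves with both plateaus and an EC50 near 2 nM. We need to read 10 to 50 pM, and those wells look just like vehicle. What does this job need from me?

The receptor is already in the genome, and only the reporter goes in fresh. I would distrust this EC50 if both were transiently co-transfected, since that can understate sensitivity over a hundredfold, probably through uneven plasmid copy numbers. Then I would integrate the receptor and remeasure first. Here that is already done, and integrating the reporter too is unlikely to close such a gap. I will accept the curves, build the amplifier, and test whether 10 to 50 pM gives graded signals above the vehicle mean plus three standard deviations.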